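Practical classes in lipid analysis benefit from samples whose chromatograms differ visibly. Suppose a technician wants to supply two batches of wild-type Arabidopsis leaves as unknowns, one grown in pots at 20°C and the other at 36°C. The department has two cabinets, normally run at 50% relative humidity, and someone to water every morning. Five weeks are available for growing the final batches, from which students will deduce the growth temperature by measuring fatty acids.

The hot cabinet must hold at least 80% relative humidity. Simply turning up the temperature and watering generously is likely to leave the class with stunted or dead plants. In humid air, Arabidopsis can produce leaves for about a month at 36°C, its approximate vegetative limit.

The probable explanation is that hot, dry air removes water faster than roots supply it. This demand is expressed as the vapor pressure deficit, in kPa:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

Here T is in °C and RH is in percent. At 50% humidity, the deficit is about 1.2 kPa at 20°C but 3.0 at 36°C. Raising the hot cabinet to 80% returns it to 1.2.

1. Log humidity at plant height with the cabinet hot. If it falls below 80%, fit a humidifier or vented covers and measure the temperature again.
2. Start seedlings for seven days at 17°C. Continuous light at 120–150 µmol m⁻² s⁻¹ is suitable.
3. Divide the pots between the cabinets, maintaining high humidity in the hot one and a similar deficit in both.
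4. If growth stops, compare humidities at 36°C before deciding that the strain cannot tolerate it. Save next year's seed from the cool plants, because the hot ones will be sterile.
5. Collect expanded rosette leaves after 25–30 days. Major changes in 18-carbon fatty acids can take over a week, so early harvests weaken the contrast.
6. Analyze methyl esters by gas chromatography and calculate the double bond index, Σ(mol% × number of double bonds)/100. Hot plants that kept making leaves should give about 1.5, with little 16:3, against more than 2 for cool plants.

The 80% minimum comes from practical experience in one laboratory, so try it locally before term. It should not be assumed for other species, enclosed plates or brief heat shocks.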